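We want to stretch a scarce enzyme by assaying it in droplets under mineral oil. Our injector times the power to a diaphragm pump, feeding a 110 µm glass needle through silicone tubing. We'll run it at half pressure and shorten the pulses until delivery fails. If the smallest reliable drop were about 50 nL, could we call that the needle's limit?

Your search varies only the duration of a push that must build past a barrier before it delivers anything. A slowly rising push probably clears such a barrier at inconsistent times, so short pulses fail and only larger outputs look reliable.

Here the push comes from a motor spinning up, and the barrier is the tension of the meniscus. Your 50 nL would be the limit at half pressure only. Blaming the needle could cost you half your assays.

On this kind of injector, the smallest repeatable drops come from maximum pressure and pulses of 10 ms or less. Expect roughly 25 nL, though that figure comes from a single device. Keep the needle, turn the pump fully up, and step down from 10 ms in 1–2 ms decrements. Size several drops at each step, and report the minimum from the shortest stable pulse.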